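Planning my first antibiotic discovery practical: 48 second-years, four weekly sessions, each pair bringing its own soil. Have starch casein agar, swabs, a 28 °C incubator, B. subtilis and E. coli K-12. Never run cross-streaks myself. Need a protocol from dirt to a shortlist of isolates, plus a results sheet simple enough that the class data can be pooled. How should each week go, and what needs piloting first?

Give the isolates a week's head start before cross-streaking, and arrange a brief reading after session four. Have students air-dry their soil for a week beforehand, and budget ten plates per pair.

1. In week one, shake 1 g soil in 9 mL sterile saline and spread 100 µL of the 10⁻² to 10⁻⁵ dilutions. Incubate everything at 28 °C.
2. In week two, purify four chalky or leathery colonies on half plates.
3. In week three, streak each down the centre of its own plate.
4. In week four, swab both indicators, diluted to faint cloudiness, evenly inwards at right angles, stopping just short of the isolate. Include isolate-free controls and photograph with a ruler after 24 to 48 hours. Compare each whole streak with its control, since an indicator can sometimes grow beside an isolate yet be inhibited farther out.

Use one spreadsheet row per isolate, recording pair, soil source, isolate ID, appearance and, for each indicator, the gap in millimetres, thin or bare stretches farther out (yes/no) and control growth. Enter 0 for no gap and NA for unreadable. Shortlist gaps of at least 5 mm, plus any yes, for retesting.

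Pilot with three soils, checking especially that both indicators grow evenly from end to end on starch casein agar. If they struggle, cross-streak on nutrient agar. If moulds overrun the isolation plates, add 50 µg/mL nystatin. Keep active isolates as positive controls and spares.

Since these are unknown organisms, get the risk assessment approved, leave mouldy plates shut and autoclave everything afterwards.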